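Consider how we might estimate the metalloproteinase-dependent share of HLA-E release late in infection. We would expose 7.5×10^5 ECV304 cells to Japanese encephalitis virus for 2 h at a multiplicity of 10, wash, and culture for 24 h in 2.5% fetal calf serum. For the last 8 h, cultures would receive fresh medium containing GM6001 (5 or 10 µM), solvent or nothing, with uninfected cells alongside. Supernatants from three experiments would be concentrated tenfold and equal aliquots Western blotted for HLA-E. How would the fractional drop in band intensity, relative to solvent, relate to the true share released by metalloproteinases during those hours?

Because we would replace the medium when adding GM6001, each band would represent only HLA-E released during treatment. We might wonder whether the drug could lower release by weakening the infection, but at this multiplicity infection would be well established 16 h before its addition, making a large effect unlikely. The solvent control would account for the vehicle. Both doses should inhibit most of the relevant proteases, and similar drops at 5 and 10 µM would indicate a plateau. With bands in the linear range, we would therefore take the fractional drop as roughly equal to the metalloproteinase-dependent share, with any residual enzyme activity making it a modest underestimate.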